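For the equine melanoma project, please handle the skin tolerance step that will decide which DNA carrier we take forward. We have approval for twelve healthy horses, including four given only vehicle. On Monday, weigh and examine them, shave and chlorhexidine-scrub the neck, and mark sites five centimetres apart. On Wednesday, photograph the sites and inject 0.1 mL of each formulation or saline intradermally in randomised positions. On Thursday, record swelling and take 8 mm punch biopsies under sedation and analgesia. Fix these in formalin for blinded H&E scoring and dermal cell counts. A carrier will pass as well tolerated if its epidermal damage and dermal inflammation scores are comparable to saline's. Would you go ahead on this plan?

A carrier passes by looking like saline, so I need the saline sites to be close to normal skin. The needle and bleb will cause a little inflammation, but that should be focal and is exactly what saline controls for. Spread between sites seems unlikely with 0.1 mL at five centimetres, and randomised positions deal with variation along the neck. Analgesia given at biopsy should come too late to erase an established infiltrate. Sampling at a day will miss delayed reactions, but suits acute tolerance.

Monday's preparation bothers me more. A razor removes some of the protective surface and leaves small abrasions, and scrubbing chlorhexidine into freshly shaved horse skin could provoke irritant dermatitis. Would the two-day wait settle it? Mild redness might fade, but crusting, epidermal thickening and dermal infiltrates could well be present on Thursday, only three days after the insult. Those are the very features I am scoring.

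I can't say how many horses would react, but every site on an affected neck would be at risk. A moderately irritating carrier could then fall into the same score band as saline and pass. Blinding would not recover that lost contrast, and the vehicle-only horses get the same preparation. Wednesday's photographs would catch obvious dermatitis but could miss microscopic damage, leaving me to discover it after all twelve horses had been biopsied.

I would go ahead once the preparation is gentler. On Monday I would replace the shave and scrub with clipping that leaves short stubble and a light saline cleanse, then inject only sites that look and feel normal on Wednesday, postponing any horse whose neck is irritated. A match to saline should then be meaningful evidence of tolerance.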